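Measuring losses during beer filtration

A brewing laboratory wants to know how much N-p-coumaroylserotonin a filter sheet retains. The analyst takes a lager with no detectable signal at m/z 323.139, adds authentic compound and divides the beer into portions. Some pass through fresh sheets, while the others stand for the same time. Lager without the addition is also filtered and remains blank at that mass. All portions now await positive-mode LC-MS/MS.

Tuning on a standard is appropriate when the sample is known to contain that same compound. Trouble arises when a naturally occurring feature is named from its formula, a rise in serotonin and general spectral resemblance. Beer from Fusarium culmorum-infected malt, for example, can contain an isomer that yields cinnamoyl at m/z 131.05 and carries the extra oxygen on its amine half. A method monitoring coumaroyl at 147.04 could overlook it.

Here the lager is blank at the precursor mass, and the analyst supplied the analyte. There is no unknown to identify, so the ordinary procedure applies.

1. Infuse the standard, select m/z 323.1 and optimize the source settings and collision energy for the product at 147.04. Choose a second strong fragment from its spectrum as a qualifier.

2. Inject the standard under the intended gradient. Record its retention time and the ratio of qualifier to quantifier.

3. Prepare calibrants in the blank lager, covering the added concentration and the lowest level of interest. Use filtered blank for the filtered samples, since filtration can change ion suppression.

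4. Take calibrants and samples through the same preparation. Run them with blanks to reveal carryover and with repeated check solutions to reveal drift.

5. Accept peaks whose retention times and ion ratios meet the laboratory's usual tolerances, and read their concentrations from the appropriate curve.

6. Calculate the percentage retained as 100 × (1 − filtered concentration / unfiltered concentration). Using the portions that stood for the same time allows for losses unrelated to the sheet.

Report the mean and spread across replicate portions under the name N-p-coumaroylserotonin. Absolute concentrations are justified because the calibrant and the analyte are the same substance.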